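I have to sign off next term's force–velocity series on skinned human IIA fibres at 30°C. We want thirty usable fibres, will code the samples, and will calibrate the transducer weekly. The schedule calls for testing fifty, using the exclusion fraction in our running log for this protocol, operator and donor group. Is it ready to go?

That is a hefty allowance for failure, so its source matters. Loss estimates go astray when they travel between procedures, since part of what looks like a specimen's weakness belongs to its treatment. Someone expecting most fast fibres to die during tiny oscillations at 37°C, for instance, would greatly oversample. With fixed ends and an initial 15°C contraction, only about 5% are lost, probably because the mechanical treatment is so mild.

For that mistake to occur, though, the number has to be borrowed. Ours comes from the same shortening protocol, in the same hands, on the same kind of tissue. Substituting 5% would itself be borrowing from an unlike experiment. Thirty usable fibres at the logged yield of 60% requires fifty tested, so I'll approve the schedule as written and book the rig.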